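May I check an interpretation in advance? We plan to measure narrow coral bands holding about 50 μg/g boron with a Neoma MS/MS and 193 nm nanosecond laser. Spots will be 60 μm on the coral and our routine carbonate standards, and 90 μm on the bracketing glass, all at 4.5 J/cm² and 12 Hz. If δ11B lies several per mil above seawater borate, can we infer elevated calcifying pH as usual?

Unequal settings always make me pause, because a reference cannot cancel a bias that only the sample suffers. On this spectrometer there is one that would mimic your result: carbonate δ11B climbs with an oversized beam, the opposite of the older, plasma-loading expectation. It is why people here match diameters instead of ablated mass.

But the climb occurs when the sample's beam is the larger of the two. Yours has less than half the area of the glass's, and on that side there is no resolvable bias, only poorer precision, which your error bars will already reflect.

Keep your 60 μm spots. With the routine standards reading normally, an excess of several per mil supports elevated calcifying pH on the usual assumptions.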